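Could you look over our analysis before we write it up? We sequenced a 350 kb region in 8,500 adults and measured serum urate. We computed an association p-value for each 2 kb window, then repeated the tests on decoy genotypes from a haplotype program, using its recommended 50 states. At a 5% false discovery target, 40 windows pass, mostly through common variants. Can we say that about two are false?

Replace the decoys with sequential regression knockoffs before quoting a number. Yours are hidden Markov model knockoffs, which can exceed the target when windows are tested marginally. Neither 50 states nor common variants protect you.

Group near-inseparable variants first. Work along the region, predicting each dosage from correlated neighbors outside its group and the knockoffs already made for them. Prediction plus shuffled residuals gives the knockoff. Make five sets jointly.

Calculate −log10(p) identically for all six versions of each window, including ancestry principal components. The winner's lead is its score minus the median of the other five. Among leads of at least t, count real wins R and knockoff wins K. Accept real winners at the smallest t where (1 + K)/(5 × max(1, R)) ≤ 0.05.

Then test this pairing of generator and score by planting realistic effects in several hundred simulated traits. Average the proportion of chosen windows with no planted variant, using zero when none are chosen. Shuffling urate values would miss the problem by erasing all signal. If you cannot rerun, call 5% nominal and say the true rate may be higher.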